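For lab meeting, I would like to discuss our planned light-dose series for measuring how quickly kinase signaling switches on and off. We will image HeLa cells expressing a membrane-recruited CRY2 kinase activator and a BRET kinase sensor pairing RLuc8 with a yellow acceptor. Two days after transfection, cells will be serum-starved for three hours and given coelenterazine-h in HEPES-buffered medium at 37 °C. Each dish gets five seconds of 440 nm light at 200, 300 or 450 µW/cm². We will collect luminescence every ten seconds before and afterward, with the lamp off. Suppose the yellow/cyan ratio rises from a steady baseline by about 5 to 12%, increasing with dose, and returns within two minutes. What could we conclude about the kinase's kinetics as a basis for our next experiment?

The tempting reading is that the rise measures kinase activation and the fall measures inactivation. However, the trace also contains CRY2 recruitment and reversion, sensor phosphorylation and phosphatase action. Ten-second sampling may barely resolve the rise, and CRY2 usually takes several minutes to revert. Recovery within two minutes could therefore reflect feedback, a recruitment threshold or a signal unrelated to the kinase.

Several artifacts are unlikely. The lamp is off during collection, which excludes direct acceptor excitation. The largest dose is 450 µW/cm² × 5 s = 2.25 mJ/cm², too little for appreciable heating or bleaching. Substrate depletion largely cancels in the ratio and would not produce a reversible rise timed to the pulse.

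An optical effect is harder to dismiss. Readings after the pulse come from a dish, medium and light-sensitive substrate that have just been illuminated. Afterglow or transient photochemistry could affect the two dim channels unequally, grow with dose and fade within minutes. An unilluminated control would stay flat even if this explained the entire response.

The baseline also differs from true darkness. RLuc8 with coelenterazine-h emits near 480 nm, within CRY2's absorption range, so the sensor might stimulate the activator from the moment substrate is added. The graded response argues against saturation, but a steady baseline could still represent partial activation to which the pathway has adapted. Cells lacking CRY2 could give a perfectly clean control while this altered the kinetics in the experimental cells.

The defensible conclusion is that light produces a dose-dependent, reversible response of the combined activator and sensor system. A real kinase contribution seems more likely than not, but the trace cannot establish the kinase's own on and off rates, and two minutes should serve only as a provisional observation window.

Two checks should precede building on it. One is to repeat the pulse with a nonphosphorylatable sensor of similar brightness, which should remain flat. The other is to immunoblot a kinase target in unilluminated cells expressing both constructs, with and without coelenterazine-h, to test whether the measurement itself activates signaling.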